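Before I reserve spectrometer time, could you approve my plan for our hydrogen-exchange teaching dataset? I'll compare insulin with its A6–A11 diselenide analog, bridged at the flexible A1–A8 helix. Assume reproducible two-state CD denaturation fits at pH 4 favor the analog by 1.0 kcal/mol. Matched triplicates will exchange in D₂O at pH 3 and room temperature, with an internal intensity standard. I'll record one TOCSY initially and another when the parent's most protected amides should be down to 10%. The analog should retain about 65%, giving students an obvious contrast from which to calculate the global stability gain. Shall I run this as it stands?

Your arithmetic holds: 1.0 kcal/mol slows exchange about 5.4-fold, which turns 10% remaining into 65%. But that requires the openings that expose these amides to pay the full extra energy measured by CD, so I need to ask whether they would.

Exchange at pH 3 is chemically slow enough that it should report opening equilibria, and your standard and triplicates cover intensity drift. The shift from pH 4 could change both stabilities, though probably similarly, since the substitution adds no charge.

The position of the bridge bothers me more. Insulin's best protected amides lie mainly in the central B helix and the C-terminal A helix, around the A20 to B19 disulfide. Your substitution anchors a flexible segment that can loosen while that core stays folded. Conversely, core amides may exchange through openings that leave the bridge's surroundings much as they were. Denaturant drives the molecule to a more thoroughly unfolded state, and a good two-state fit cannot exclude rare, partly open states in water. Selenium could therefore improve the CD stability and protect nearby amides while barely slowing the ones you intend to watch.

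In that case, your late spectrum would show both cores near 10%, while the faster amides that did benefit would have vanished from both samples. Students would see little contrast, with no intermediate points to explain why. I can't be sure of that outcome, but it is plausible enough that I wouldn't budget on 65%.

So I wouldn't run it as it stands. First follow one matched pair through a time course, with quick 1D spectra early and TOCSYs at roughly doubling intervals, then choose the teaching time points from the fitted rates. Have students calculate protection changes by residue, treating agreement with the global CD gain as something to test.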